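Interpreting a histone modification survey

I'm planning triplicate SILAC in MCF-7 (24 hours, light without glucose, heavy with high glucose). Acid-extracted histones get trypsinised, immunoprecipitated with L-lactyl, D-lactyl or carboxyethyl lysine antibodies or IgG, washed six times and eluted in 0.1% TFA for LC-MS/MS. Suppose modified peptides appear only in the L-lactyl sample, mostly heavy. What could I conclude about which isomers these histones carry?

Let's separate our two comparisons. Heavy and light peptides share a pull-down, so capture efficiency cancels. Between antibodies it doesn't, and since all three isomers add 72.021 Da, our assignment rests on antibody selectivity.

Could two weak antibodies lose their peptides over six washes? If our L signals sit, say, thirtyfold above detection, an equally abundant isomer would need thirtyfold worse recovery to vanish. That takes a nearly failed enrichment, which is possible and which IgG wouldn't reveal. But we already expect those isomers to be scarce. Both derive from methylglyoxal, roughly 0.1–1% of glycolytic flux and efficiently cleared by glyoxalases, whereas L-lactate reaches millimolar levels.

Could the L antibody be catching another isomer? We'd need both cross-reaction and failure of that isomer's own antibody, which is less likely still.

So we can conclude that these histones carry L-lactyl lysine, that it is higher with glucose (given roughly 1:1 unmodified input peptides), and that it is very likely the predominant isomer of the three. We should report D-lactyl and carboxyethyl lysine as not detected, which doesn't establish absence. To put an upper limit on them, we'd spike synthetic peptides of each isomer into the digest and measure recovery.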